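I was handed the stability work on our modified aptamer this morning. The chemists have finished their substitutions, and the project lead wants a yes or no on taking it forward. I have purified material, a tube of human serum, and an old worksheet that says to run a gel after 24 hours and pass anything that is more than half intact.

What would a failure tell me? Possibly just that this tube is rich in nucleases. Another serum could give ten times the half-life, so the worksheet might reject even an approved aptamer.

I need at least three independent sera, with pegaptanib's oligonucleotide running beside ours in each, matched for PEG. I'll collect samples from five minutes onward, since two empty lanes tomorrow would rank nothing. Then I'll compare half-lives serum by serum. My answer is yes if ours keeps up where digestion is fastest and survives as long as we need elsewhere.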